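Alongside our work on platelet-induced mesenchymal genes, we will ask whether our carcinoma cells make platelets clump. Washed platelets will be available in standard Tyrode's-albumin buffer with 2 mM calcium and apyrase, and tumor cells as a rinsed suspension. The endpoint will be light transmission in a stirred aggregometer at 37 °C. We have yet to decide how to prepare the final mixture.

A reactive preparation will be sitting in a permissive fluid before it meets its trigger, and such preparations can discharge too soon. In overnight gene-induction experiments, medium calcium can weaken the response, probably for that reason, and partial chelation can help. That concern requires platelets to lose their readiness before the encounter being measured.

Your endpoint, however, is aggregation under the standard conditions for washed platelets. They remain responsive in this buffer, and the fibrinogen binding that links them requires divalent cations. Chelation could suppress the very event you want to record.

Use the conventional procedure and leave the calcium as it is. Warm and stir the platelets with fibrinogen, record a baseline, add the tumor cells and follow transmission. Include the routine vehicle and known-agonist cuvettes.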